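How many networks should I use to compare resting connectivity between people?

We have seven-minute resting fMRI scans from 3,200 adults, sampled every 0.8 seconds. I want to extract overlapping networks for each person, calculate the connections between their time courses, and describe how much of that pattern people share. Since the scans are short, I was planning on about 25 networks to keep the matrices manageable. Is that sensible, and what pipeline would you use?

Best answer: Fit 100 and 150 modes with stochastic PROFUMO (sPROFUMO), a hierarchical Bayesian decomposition, and keep 25 as a reference. In cohorts like yours, expect the larger fits to give sparser connectivity that is far more similar across people, even with short scans.

Fewer edges sound easier to estimate, but a coarse mode probably forces distinct signals into one time course, creating spurious edges that vary between people. Larger fits retain the broad networks and add overlapping modes for those signals.

1. Smooth to about 5 mm FWHM, keep smoothness uniform across cortex and subcortex, and fit without subject-level SVD reduction.
2. Correlate subject maps with group maps. Below 0.1 suggests noise, and above 0.99 suggests reversion to the prior.
3. Count non-empty, non-artefactual modes at group and subject level. Everything else depends on this. Classic PROFUMO can eliminate all but about 40, and switching versions alone may not suffice.
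4. Pair maps one to one across fits. Reference matches are primary and the rest secondary. Keep both, including the edges between them.
5. Compute Tikhonov-regularised partial correlations, starting at 0.01. Apply z = atanh(r) and correlate upper triangles between people.
6. Test for merging by weighting each person's data by a coarse map, reducing to five components by subject and then group PCA, and running temporal ICA on the concatenated time courses. Better matches in the larger fit support merging, although it also offers more candidates.
7. Repeat after regressing out the other coarse time courses. If matches swing to the coarse fit, secondary modes probably capture activity shared between networks.
8. Choose the dimensionality by cross-validated prediction of a trait outside your main analysis.

Shrinkage toward the group prior could also raise agreement. Recompute connectivity from time courses regressed without it, and check that split halves still identify individuals. Don't extrapolate beyond 150 modes or to spatial ICA.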